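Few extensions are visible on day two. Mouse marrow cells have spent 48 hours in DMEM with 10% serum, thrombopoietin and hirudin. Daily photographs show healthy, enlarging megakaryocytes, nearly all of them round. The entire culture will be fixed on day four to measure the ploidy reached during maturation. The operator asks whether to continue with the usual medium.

Serum becomes a concern when mature mouse megakaryocytes enter a 24-hour proplatelet assay. Removing it directly after gradient enrichment increases formation, apparently by G1 arrest, even in marrow cells lacking hirudin. Experience varies between laboratories, so confirm that benefit side by side if you run that assay.

These cells are still maturing, and the endpoint is ploidy. Round cells are expected, and early arrest could curtail the endomitosis you want to measure. Continue with complete medium and fix on day four as scheduled.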